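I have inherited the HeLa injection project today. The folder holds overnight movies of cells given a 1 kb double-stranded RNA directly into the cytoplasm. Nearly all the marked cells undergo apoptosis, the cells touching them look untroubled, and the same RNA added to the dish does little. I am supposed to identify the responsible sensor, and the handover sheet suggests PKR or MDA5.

Above all, I need to inject TRIF knockouts and PKR/TRIF double knockouts alongside wild-type, PKR-null and MAVS-null cells. The needle determines where RNA starts, but it may be sensed elsewhere. Healthy neighbours argue against leakage and tell me nothing about the injected cell's own endosomes.

Harmless RNA in the dish does not clear TLR3 either. Its signal barely kills while cFLIP restrains caspase 8, but cFLIP soon disappears once PKR halts translation. I therefore expect partial protection without TRIF and complete protection without both. I will track cells from 3 to 24 hours so that I do not miss a delay.

I will also inject after six hours in 20 µM chloroquine or, separately, 20 mM ammonium chloride, checking that G3BP1/TIAR granules still form.

Then I will apply external poly I:C and drug-activated PKR, singly and together. Combined survival below the product of the separate surviving fractions would suggest cooperation, which should vanish without TRIF.

Naming TLR3 will require its own knockout. How injected RNA would reach endosomes remains unknown.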